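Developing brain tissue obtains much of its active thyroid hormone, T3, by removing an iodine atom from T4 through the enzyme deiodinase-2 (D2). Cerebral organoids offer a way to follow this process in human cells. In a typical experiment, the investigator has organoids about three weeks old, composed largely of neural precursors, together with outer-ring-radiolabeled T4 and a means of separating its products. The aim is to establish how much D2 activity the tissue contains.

A quick analysis of medium from intact organoids may declare D2 absent when it is active. T3 registers there only if it survives and leaves the cells. Precursors may retain it, although this is untested, and their deiodinase-3 (D3) can degrade it.

The remedy is to assay a sonicate and extract the whole reaction. Disrupt age-matched organoids in ice-cold phosphate buffer containing EDTA and sucrose. As starting conditions, combine 50–100 µg protein, 20 mM dithiothreitol, 1–2 nM T4 and 100,000 cpm freshly purified tracer in 200 µL. Include 10 nM unlabeled T3, which shields labeled product from D3. Incubate beside tissue-free blanks for 1–3 hours at 37°C, precipitate with two volumes of cold methanol, and analyze the supernatant by radiochromatography.

Activity equals twice the blank-corrected fraction of counts in T3, multiplied by total pmol T4 and divided by both mg protein and hours. Product formation must be linear, with less than 20% of substrate used. The value describes enzyme capacity and does not establish how much hormone living cells produce.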